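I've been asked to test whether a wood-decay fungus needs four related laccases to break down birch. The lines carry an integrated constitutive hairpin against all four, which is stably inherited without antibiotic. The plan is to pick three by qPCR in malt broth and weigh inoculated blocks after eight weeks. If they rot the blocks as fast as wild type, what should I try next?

Most people would worry about losing the construct during weeks without selection, but its stable inheritance answers that.

What bothers me is that we establish the treatment's reach in one environment and rely on it in a very different one. Wherever reach is incomplete, the unaffected members keep the function going and the effect looks small. I remember that cells given several plasmids at once frequently express only a subset, for unknown reasons, so carrying the DNA proves little.

My lines could likewise carry the hairpin while one or two laccases are freely expressed in wood. I would then write off a family that I had never fully silenced. In leaf-infecting fungi, targets suppressed in culture can rebound in the host, even beyond wild type. For wood, that is only my suspicion.

To settle it, I'll extract RNA from colonized blocks, early and during established decay, with three replicates of each candidate, wild type and an empty-vector control. Sawdust broth wouldn't be a dependable substitute. I'll measure each laccase against stable fungal references, using primers outside the hairpin. A usable line should show all four reduced at both stages. I'll repeat the weighing with independent lines that pass, or redesign the hairpin if none does.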